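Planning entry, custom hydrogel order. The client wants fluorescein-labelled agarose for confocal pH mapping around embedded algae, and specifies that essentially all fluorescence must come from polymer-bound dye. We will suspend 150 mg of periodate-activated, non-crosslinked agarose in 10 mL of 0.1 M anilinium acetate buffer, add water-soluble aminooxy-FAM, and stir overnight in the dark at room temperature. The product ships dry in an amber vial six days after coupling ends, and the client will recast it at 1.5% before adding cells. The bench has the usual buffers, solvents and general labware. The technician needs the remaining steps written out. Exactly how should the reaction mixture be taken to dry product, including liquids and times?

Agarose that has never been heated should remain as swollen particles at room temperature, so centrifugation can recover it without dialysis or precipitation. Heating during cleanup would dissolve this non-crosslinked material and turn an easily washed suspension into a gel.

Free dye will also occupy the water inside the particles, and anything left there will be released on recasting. Being able to spin the grains down does not establish that washing empties them. That assumes a soluble dye moves freely through agarose, and its size and solubility give no warning otherwise. The exception came to light only through experiment: a substantial share of the fluorescence can remain unbound after weeks in water, for unclear reasons. Dissolving in DMSO, then precipitating and soaking in acetone, tends to remove it. That remedy also came from trial, on limited evidence, so neither stage should be skipped.

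Protect from light throughout. Filter, then rinse with water (100 mL), acetone (150 mL) and DMSO (5 mL). Dissolve fully in DMSO (20 mL, about 90 minutes) and add acetone until no more solid forms. Filter, rinse with acetone (100 mL) and leave overnight in acetone (200 mL). Filter again, rinse with water (50 mL) and acetone (100 mL), and air-dry for two days. Clean washes could conceal retained dye, so before shipping in amber, arrange to photobleach a spot in a 1.5% recast gel and check that fluorescence does not return.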